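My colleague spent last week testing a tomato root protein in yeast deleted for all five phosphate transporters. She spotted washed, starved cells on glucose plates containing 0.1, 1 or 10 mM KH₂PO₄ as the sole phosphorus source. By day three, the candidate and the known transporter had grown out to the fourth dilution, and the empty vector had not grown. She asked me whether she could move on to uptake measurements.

Most people would compare the spots with the empty vector and call this complementation, and here that is right. Phosphate-only plates can mislead when a weak transporter cannot meet the cell's entire phosphorus demand and therefore looks inactive. Such a negative calls for matched plates with and without 1 mM glycerol-3-phosphate to support basal growth. Her candidate already grows clearly on phosphate alone, which is the strongest plate result, so the supplement is unnecessary. She should report the rescue and proceed to radiolabeled phosphate uptake for direct proof.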